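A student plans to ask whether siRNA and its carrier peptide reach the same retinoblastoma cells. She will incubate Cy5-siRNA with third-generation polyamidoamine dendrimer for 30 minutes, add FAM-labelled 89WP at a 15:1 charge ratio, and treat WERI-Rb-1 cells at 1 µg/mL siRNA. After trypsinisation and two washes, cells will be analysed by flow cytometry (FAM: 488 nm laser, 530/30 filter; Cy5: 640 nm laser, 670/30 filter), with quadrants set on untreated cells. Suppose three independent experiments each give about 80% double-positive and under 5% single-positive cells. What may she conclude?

If this result misled her, the cause would be something untreated cells cannot reveal. Spillover is one candidate, but it would have to lift nearly every singly labelled cell across the other threshold. FAM is essentially unexcited at 640 nm, and Cy5 emits essentially nothing at 530 nm, so that is implausible with these lasers and filters. Single-label samples would confirm it easily.

The other candidate is cationic complex stuck to the cell surface, which flow cytometry counts along with internal material. Trypsin should cleave exposed peptide and, with two washes, remove much of this, although some dendrimer-bound material may remain. That could inflate the apparent uptake, but it matters mainly for a claim about internalisation. Her question is whether both components reach the same cells, and delivery to separate populations would have produced many single positives.

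She may conclude that the siRNA and peptide labels reach the same cells, with about 80% of analysed WERI-Rb-1 cells carrying both, assuming the usual live, single-cell gating for this clumping line. That supports efficient co-delivery and is consistent with joint uptake. It does not establish that the components remain in one complex, escape endosomes or silence a gene, which would need imaging and a knockdown assay.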